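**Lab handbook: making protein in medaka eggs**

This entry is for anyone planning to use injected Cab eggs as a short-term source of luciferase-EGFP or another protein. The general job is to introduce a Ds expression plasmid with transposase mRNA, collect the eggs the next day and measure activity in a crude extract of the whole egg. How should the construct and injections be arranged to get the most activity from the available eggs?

1. **Choose the ef1αA promoter and target the yolk.** This pairing matters most. With Ac mRNA, it makes day-old fluorescent eggs about 3.5 times richer in luciferase activity, relative to total protein, than conventional cytoplasmic delivery does. Promoter comparisons in the cytoplasm are a poor guide, since ef1αA and β-actin look alike there but differ about fivefold in the yolk.

2. **Bring the mixture to 10 ng/µL Ds plasmid and 100 ng/µL Ac mRNA.** Include both, because the advantage is established for the combination and cannot be assumed for plasmid alone.

3. **Inject 2–4 nL at the one-cell stage, and write down the egg count.** You will need it to calculate yield.

4. **Incubate at 28°C.** Allow for about 70% reaching harvest, compared with about 80% for cytoplasmic injections, when deciding how many eggs to collect.

5. **Lyse fluorescent eggs whole at one day after fertilization.** Most of the fluorescence is in the yolk, so nothing should be dissected away.

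6. **Run a side-by-side check for each new protein.** The size of the benefit is known for luciferase-EGFP, and yours may differ. Share a clutch among yolk injection, cytoplasmic injection and no injection, using one mixture and one volume. The untouched eggs supply the background. Do this with a few clutches so that one unusual spawning does not decide the matter.

7. **Score activity per injected egg.** Subtract background from each group's total activity, then divide by the count from step 3. This charges each site for its deaths. Never score by percentage fluorescent, because even low-yield conditions light up most survivors.

8. **Set the routine.** Use the cytoplasm if you need expression in the embryo's own cells, where it gives more signal, or if you must use the β-actin plasmid, which gains nothing in the yolk. For ef1αA lysates, continue with the yolk whenever it leads in step 7.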